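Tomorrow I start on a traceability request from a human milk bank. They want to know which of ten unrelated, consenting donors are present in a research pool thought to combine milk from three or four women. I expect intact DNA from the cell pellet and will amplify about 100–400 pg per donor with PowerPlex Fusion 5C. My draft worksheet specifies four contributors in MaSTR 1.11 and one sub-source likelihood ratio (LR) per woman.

A rushed report could name women whose milk never entered the pool. If there are three donors and I model four, the Simple ("sub-source") LR gives non-donors something like ten thousand to tens of billions. Their Overall ("sub-sub-source") LRs remain below 1 or close to it. Simple pays no attention to position, whereas Overall fixes each woman in one position for the entire profile before averaging over positions. Changing the worksheet to Overall matters most.

First, I'll confirm that the DNA is as plentiful and intact as expected. The pattern is uncharted for weaker or degraded samples, which would be no reason to trust Simple.

Second, I'll analyse a mixture of known composition at its actual count and at one more, noting both LRs for its donors and several outsiders. Real donors should keep strong Overall support, mostly moving by no more than about a hundredfold.

Third, I'll test many simulated non-donors under each count. A calibrated LR lets a non-donor reach x or more with probability at most 1/x, so only about one in a thousand, or fewer, should reach 1,000.

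Fourth, I'll act on that check. If both LRs put outsiders well above 1, the model needs investigating. If neither does, I'll verify how our version defines them and try further mixtures. If Simple alone does, I'll proceed with Overall.

Fifth, I'll run the pool as three and as four, allowing some 3–30 minutes for the additional run. Just picking three is risky. With one too few and nobody known, Overall loses real donors more than twice as often as Simple, including most minor or equal ones, though a clear major usually changes little. Setting a minor donor as known in an undercounted model can make both LRs exclude even the largest donor.

Whether paired runs improve answers for unknown pools is still unsettled. I'll send the bank both sets of Overall LRs and identify each woman whose inclusion changes between them.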